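The dye QUMA-1 is meant to reveal four-stranded RNA, and in human cells it does. In fixed malaria parasites it also lights up DNA, so total brightness overstates the RNA. When a label moves to a new setting, a summed signal can include sources that its validation never encountered.

Exercise.

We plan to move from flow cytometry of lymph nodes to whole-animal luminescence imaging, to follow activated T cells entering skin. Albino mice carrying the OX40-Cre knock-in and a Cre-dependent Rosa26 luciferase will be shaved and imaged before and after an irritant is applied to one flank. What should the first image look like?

Solution. The camera, like the parasite measurement, adds up light without identifying its source. Cre corresponds to the dye, and recombined cells absent from lymph node preparations correspond to the DNA. Their light would be misread as resident T cells.

OX40-Cre recombines extensively in healthy epidermis and hair follicles, so suspect a widespread glow before treatment. Its brightness with this reporter needs measuring, and skin sections should identify the source. For tracking, transfer purified T cells from these mice into Cre-negative, Rag-deficient hosts. Alternatively, transplant their marrow into irradiated Cre-negative hosts, wait eight to twelve weeks, and confirm chimerism. Either way, the keratinocytes cannot switch on luciferase.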